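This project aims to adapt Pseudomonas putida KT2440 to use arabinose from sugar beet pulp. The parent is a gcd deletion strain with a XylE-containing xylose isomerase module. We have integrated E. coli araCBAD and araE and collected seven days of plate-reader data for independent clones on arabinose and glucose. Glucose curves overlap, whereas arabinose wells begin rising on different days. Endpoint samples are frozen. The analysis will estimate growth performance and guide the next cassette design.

**Growth estimates.** We will report each well's lag separately from its exponential slope of ln(OD) against time. Slopes from late wells will not be assigned to the construct, because those wells may contain selected mutants.

**Primary comparison.** We will test for a harmful or overactive component before increasing transport or expression. In P. taiwanensis with a similar xylose module, even single-copy, natively controlled araE impairs arabinose growth, whereas araCBAD suffices. Evidence elsewhere is mixed and our species differs, so we will compare cassettes with and without araE and its promoter directly.

**Genetic follow-up.** Colonies from independent late wells will be retested, and fast isolates will be sequenced, cassette first. Repeated nonsense or frameshift mutations will mark a gene for removal. Missense changes will prompt a deletion to determine whether its function is still needed.

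**Decision rule.** We will accept a cause only if rebuilding the change in the unevolved parent reproduces both the lag and the rate of the isolates. If araCBAD alone grows poorly, we will evaluate a series of weakly expressed transporter variants.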